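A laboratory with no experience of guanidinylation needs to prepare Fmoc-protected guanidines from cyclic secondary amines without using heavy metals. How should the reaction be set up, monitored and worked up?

I would couple the amine with an Fmoc-thiourea using EDC, which is forgiving for a first attempt. The main risk is that cyclic secondary amines remove Fmoc, so keep the amine near one equivalent and add it last.

Make the thiourea by stirring Fmoc isothiocyanate with one equivalent of your primary amine partner in dichloromethane, from 0 °C to room temperature, for about an hour. This order matters because a thiourea made from the secondary amine cannot form the carbodiimide intermediate.

Start with 0.2 mmol of thiourea in 2 mL of dry dichloromethane at 0 °C. Add EDC hydrochloride (1.5 equivalents) and DIPEA (1.5 equivalents), stir for 15 minutes, then add the cyclic amine (1.1 equivalents) dropwise and let it warm. For an amine hydrochloride, add another equivalent of DIPEA. Expect a few hours to overnight, and work in a hood, since Fmoc isothiocyanate and EDC are sensitisers.

Check by TLC and LC-MS at 30 minutes, then hourly, quenching samples into acetonitrile containing formic acid. The product mass is thiourea plus amine minus 34. A peak 222 below product, with dibenzofulvene near the TLC solvent front, means Fmoc loss, so stay cold and add the amine more slowly. A peak 16 below the thiourea is the urea, which calls for drier reagents. If thiourea persists, add another half equivalent of EDC.

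Once it is consumed, dilute with dichloromethane, wash with saturated ammonium chloride, water and brine, dry over sodium sulfate and concentrate below 30 °C. Purify promptly on silica with ethyl acetate in hexanes, avoiding amine additives, and store cold. Broad NMR signals from tautomers are normal.

For sluggish couplings, try iodine (about 1.2 equivalents) with N-ethylmorpholine (start at 10 to 20 equivalents) in dichloromethane at room temperature, adding the thiourea last and finishing with a thiosulfate wash. This mild tertiary base leaves Fmoc intact even in excess. Avoid 2,2,6,6-tetramethylpiperidine here, since despite its bulk it can compete with a secondary amine for the carbodiimide. These conditions suit morpholino amines, so pilot other rings on a small scale. If you need a guanidine with no other substituent and can change protecting group, bis-Boc-pyrazole-1-carboxamidine is simpler.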